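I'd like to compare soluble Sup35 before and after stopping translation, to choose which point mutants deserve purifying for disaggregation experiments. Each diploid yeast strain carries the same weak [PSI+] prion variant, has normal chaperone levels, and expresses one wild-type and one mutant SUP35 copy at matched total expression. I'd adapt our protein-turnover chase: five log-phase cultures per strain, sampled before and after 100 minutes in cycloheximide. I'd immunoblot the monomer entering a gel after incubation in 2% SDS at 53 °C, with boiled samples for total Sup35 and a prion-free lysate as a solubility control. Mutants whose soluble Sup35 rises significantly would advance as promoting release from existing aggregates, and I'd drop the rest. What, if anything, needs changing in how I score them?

Five cultures with paired sampling should give reasonable precision, and matching the prion variant, chaperone levels and expression removes the obvious differences between strains. The boiled samples account for changes in total Sup35, so degradation should be visible.

The harder issue is what happens to the monomer during the chase. A turnover chase is easy to read because stopping synthesis leaves one process, loss, acting on the measured pool. Here two opposing processes continue: aggregates release Sup35, and fibre ends capture it. Capture needs no translation, and a weak variant provides a substantial soluble pool to draw on.

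Which should dominate? In a steadily growing culture, aggregate mass must double every generation, so capture exceeds release. Cycloheximide cuts off the supply of monomer without immediately changing that imbalance, so soluble Sup35 should initially fall. With a doubling time near 100 minutes, the net flow into aggregates is large enough to matter over your chase. A mutant could therefore increase release considerably and still show a flat or falling signal. Requiring a rise risks discarding the mutants you want, and the prion-free lysate cannot supply the expected decline because it has no aggregates.

A comparison with wild type would supply it, although a smaller decline could reflect slower capture as well as faster release. That ambiguity is tolerable in a shortlist, since disaggregation experiments with purified protein can separate the two.

The remaining risk is the 53 °C incubation. Wild-type fibres may withstand it while those containing mutant subunits partly dissolve, so some apparent monomer could be generated in the tube. Pairing does not fully cancel this, because a labile aggregate would mask the movement of protein between pools, and the prion-free control cannot reveal it.

I would keep the chase but replace the requirement for a rise. Run a matched diploid with two wild-type copies and the same prion variant, and advance mutants whose change in soluble fraction is more positive than in that strain, including those that merely decline less. Score this on aliquots held in SDS at room temperature, to limit dissolution of fragile aggregates. Treat the hits as shifting the balance toward soluble Sup35, with enhanced release still to be tested.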